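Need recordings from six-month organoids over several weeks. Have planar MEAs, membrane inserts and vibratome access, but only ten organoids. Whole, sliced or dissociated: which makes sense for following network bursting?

I'd slice them, which preserves local circuits and gives several preparations per organoid. Whole organoids contact planar electrodes poorly and have hypoxic cores, while dissociation replaces the original network.

Start with two organoids, cut at 300 µm in cold, oxygenated aCSF. Leave the rest whole until their plating day, since slices left floating for days can fail to stick to glass, and possibly to MEAs too. Plate slices with a healthy rim within 1 to 3 hours on PEI/laminin-coated MEAs, gently weighted under shallow medium, and keep spares on inserts at the air-liquid interface. Transition to BrainPhys and allow about two weeks for recovery. Record for 10 to 15 minutes twice weekly at 37 °C, always a day after feeding, counting organoids as your replicates.

If attached slices deteriorate, transfer insert-grown ones for acute recordings, though you'll lose electrode-by-electrode continuity. Dissociate only if you need many comparable wells more than the native wiring.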